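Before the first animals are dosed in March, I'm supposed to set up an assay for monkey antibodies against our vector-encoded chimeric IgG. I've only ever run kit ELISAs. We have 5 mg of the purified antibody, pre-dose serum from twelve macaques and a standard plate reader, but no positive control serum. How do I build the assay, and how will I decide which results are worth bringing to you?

I'd build a bridging ELISA, where monkey antibodies link coated drug to biotinylated drug. Ordinary anti-monkey IgG detection would bind any primate constant regions in your coat.

1. Biotinylate 0.5 mg with an NHS-biotin kit and freeze aliquots.
2. Coat unlabeled antibody overnight at 1 µg/mL in PBS, then block with 1% casein.
3. Add duplicate sera at 1:20, biotinylated antibody around 0.5 µg/mL, then streptavidin-HRP, each for an hour, washing between with PBS-Tween. Develop with TMB, stop, and read at 450 nm.
4. For positive controls, spike pooled pre-dose serum with a commercial antibody that binds your construct but not macaque IgG, such as an anti-tag, at 100 and 1,000 ng/mL. Include unspiked pool and blanks on every plate.
5. Run all twelve sera on three days, dividing each signal by the pool's. Exclude outliers and set a provisional cutoff at the mean plus 1.645 standard deviations.
6. Retest positives with 50 µg/mL unlabeled antibody. Roughly 50% inhibition is a reasonable starting criterion for confirmation. Titer those that pass.

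Circulating drug can hide responses, so test your controls with expected drug concentrations added. If they disappear, add acid dissociation or, for a kappa construct, try direct detection with anti-lambda.

Bring me confirmed new positives, fourfold titer rises over baseline, repeated control failures, and any falling drug level, even with a negative assay. Expect about one negative in twenty to screen positive by chance.

Plot titers alongside drug levels. Even with mouse variable domains, a small response near peak expression can fade while the antibody settles to a plateau and keeps working. The urgent pattern is rising titers with collapsing drug levels and loss of effect.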